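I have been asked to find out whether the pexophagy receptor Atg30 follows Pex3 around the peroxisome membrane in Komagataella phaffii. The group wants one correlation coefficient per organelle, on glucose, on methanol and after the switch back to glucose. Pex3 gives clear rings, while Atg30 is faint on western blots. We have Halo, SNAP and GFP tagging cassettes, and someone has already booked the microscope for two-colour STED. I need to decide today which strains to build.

The faint blot decides this for me. Self-labelling tags mark only some molecules, and STED collects few photons per spot. Atg30 would probably appear as scattered dots that show its location but give a largely random profile. That pulls r towards zero, so rising expression could look like rising colocalisation.

I will give Halo, which tends to label more densely than SNAP, to Pex3 and image it by STED with silicon rhodamine. Atg30 gets GFP, recorded confocally before the STED frame. After checking registration, I will trace each Pex3 ring, sample both channels along it and calculate Pearson's r. I will report the distribution beside GFP intensity and compare it with circularly shifted profiles, matching growth time and organelle size between replicates.

The case for GFP rests on observed signal quality, so I should pilot glucose, my dimmest condition. A separate Atg30-Halo strain can confirm the location by STED. My correlation will only have confocal resolution, about 250 nm, and near-zero values from tiny or dim peroxisomes will not establish independence.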